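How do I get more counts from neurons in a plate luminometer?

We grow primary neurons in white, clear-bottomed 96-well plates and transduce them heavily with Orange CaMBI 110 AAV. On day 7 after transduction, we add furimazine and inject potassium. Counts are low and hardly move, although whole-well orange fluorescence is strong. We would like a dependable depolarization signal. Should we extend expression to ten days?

Strong fluorescence from Orange CaMBI 110 does not guarantee working sensor. At high expression it gathers into puncta, and the affected cells remain fluorescent while losing most of their bioluminescence and their response. Your reader sums the whole well, so it cannot show this. Put the plate under a fluorescence microscope at high magnification. If you see bright specks inside the neurons, going to ten days is likely to cost you more cells.

Set up a new plate for reading on day 4, as heavy transduction can bring extensive aggregation just a day afterward. Include some wells with less virus, and transduce a reserve plate on a later date. The day is a tentative guide from dish cultures, and lower doses may shift it, so score your wells daily beginning on day 3. Read once the signal fills cells evenly and a test well brightens with about 30 mM potassium. Extra time makes sense only for faint cells without specks.

You cannot remove individual cells from a well total. Decide beforehand what punctate fraction disqualifies a well, and report how many wells failed.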